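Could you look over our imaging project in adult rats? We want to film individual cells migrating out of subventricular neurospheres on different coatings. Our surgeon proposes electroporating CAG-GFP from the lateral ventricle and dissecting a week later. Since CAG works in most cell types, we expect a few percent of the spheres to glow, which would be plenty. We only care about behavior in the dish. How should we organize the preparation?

Grow unlabeled spheres first, then transfect their cells directly. Your question requires no labeling in the animal.

A ubiquitous promoter can only work in cells that receive the DNA. In adult mice, pulsing plasmid from the ventricle mainly marks the ependymal lining and yields virtually no labeled spheres, even with CAG. Marking their founders in vivo calls for GFAP-CreERT2 and tamoxifen. That knowledge comes from limited mouse work and does not establish what happens in rats, but it makes your expected few percent unsafe to assume.

Dissociate established spheres, introduce CAG-GFP, and let them reform. Choose a size cutoff in advance, measure the green fraction above it, and passage some positives to verify renewal. Divide the number of spheres you want to film by the green spheres obtained per well to decide how many wells to prepare.

Should you still want the surgical route, try about three rats, with additional brains sectioned to verify delivery. Count tiny green clumps separately, since in mice they stop at 5-10 cells and disappear. If all full-sized spheres are dark, abandon the surgery.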